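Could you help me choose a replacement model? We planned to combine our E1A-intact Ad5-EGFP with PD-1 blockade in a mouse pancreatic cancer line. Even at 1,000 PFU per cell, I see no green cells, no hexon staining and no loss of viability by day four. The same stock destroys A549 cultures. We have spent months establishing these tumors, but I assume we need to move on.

Cultures like yours can arise when adenovirus enters mouse cells and stalls after early gene expression, which all three of your assays can miss. Before switching, blot for E1A at 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell. Include A549 and an immediately washed carryover control. If new E1A appears, keep your line, because it may still raise MHC I and CD80 and respond in mice. Test both, as the precedent is narrow. Replace it only if E1A is undetectable at the top dose while A549 is positive.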